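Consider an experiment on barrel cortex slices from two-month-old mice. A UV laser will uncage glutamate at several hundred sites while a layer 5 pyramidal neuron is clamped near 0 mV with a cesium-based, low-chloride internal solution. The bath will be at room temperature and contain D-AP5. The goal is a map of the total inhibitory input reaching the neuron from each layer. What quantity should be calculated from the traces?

The synaptic current at holding potential V has two components:

I = gE(V − EE) + gI(V − ECl).

Here gE and gI are the excitatory and inhibitory conductances, and EE and ECl are their reversal potentials. Near 0 mV, V is approximately EE, so the first term drops out. The outward current that remains reports the interneurons fired by the flash, including parvalbumin (PV) cells.

Recruiting PV cells is a problem when uncaging is meant to measure excitatory input strength. Their inhibition reduces upper-layer excitation measured in layer 5, and those maps should be taken with and without silencing. This experiment asks for total inhibition, however, so PV output belongs in gI. Suppressing it would erase much of the signal.

Integrate the baseline-subtracted outward current over a fixed window after each flash, and subtract the spontaneous charge expected in an equal window. Dividing that charge by (V − ECl) gives time-integrated inhibitory conductance, to the extent that the clamp holds. Average the repeats, sum sites within each layer, and use standard uncaging with PV cells active.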